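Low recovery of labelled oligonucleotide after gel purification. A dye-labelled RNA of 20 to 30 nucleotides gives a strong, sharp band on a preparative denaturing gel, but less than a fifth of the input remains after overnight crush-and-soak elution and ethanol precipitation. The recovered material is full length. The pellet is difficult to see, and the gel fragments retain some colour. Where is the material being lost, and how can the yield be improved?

You are probably losing RNA at both steps. The coloured gel shows that elution is incomplete, but precipitation is my bet for the larger loss, since short, dilute RNA precipitates poorly. To find out, compare the dye signal in the input, eluate, ethanol supernatant, wash and redissolved pellet, allowing for volume. Ethanol alters fluorescence, so use dye absorbance where possible. A rich eluate with a poor pellet points to precipitation, while a weak eluate points to the gel.

1. If the RNA stays in the supernatant, add 20 µg of glycogen or linear acrylamide, sodium acetate (pH 5.2) to 0.3 M unless already present, and three to four volumes of ethanol. Choose an uncoloured carrier so that you can follow your dye. Leave it overnight at −20 °C, then spin at 16,000 g or more for 30 minutes at 4 °C. Wash once with cold 80% ethanol, removing it by pipette because small pellets slip easily.

2. If it stays in the gel, cut a tighter slice and crush it finely by spinning it through a needle hole in a small tube nested inside a larger one. Add two to three gel volumes of 0.3 M sodium acetate with 1 mM EDTA, freeze and thaw, and rotate overnight at room temperature in the dark. Elute again for two hours in fresh buffer, then pool and spin-filter. Faint residual colour is normal.

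3. If neither accounts for the loss, look for colour on the tube walls, as hydrophobic dyes stick to plastic. Use low-binding tubes, air-dry only briefly, and rinse the wall above the pellet when redissolving.

A recovery of 50 to 70% is realistic, although crude input includes truncated products and sometimes free dye, which makes the yield look worse. If precipitation remains poor, use a C18 cartridge or a cleanup column rated for short oligonucleotides. Any supernatant and gel pieces you have kept are worth reprecipitating with carrier and re-eluting.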